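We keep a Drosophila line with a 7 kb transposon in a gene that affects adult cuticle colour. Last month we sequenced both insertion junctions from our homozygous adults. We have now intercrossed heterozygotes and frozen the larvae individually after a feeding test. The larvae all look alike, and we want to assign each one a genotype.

Each band follows from the chromosomes a larva carries. Let genomic primer F sit a bp before the insertion, genomic primer R sit b bp after it, and transposon primer T point toward F from c bp inside.

An intact chromosome gives a product of a + b. An interrupted chromosome gives a + c, because a short extension cannot cross 7 kb. With a = 250, b = 550 and c = 200, wild types give 800 bp, homozygotes give 450 bp, and heterozygotes give both.

This derivation requires the insertion to lie between F and R. That can fail with a lesion known only from its annotation. Ebony e^1 homozygotes can give a wild-type-sized band across the listed exon 2 site, which makes the confirmed e^11 deletion a safer target. Results vary between laboratories, so each stock needs checking.

Your junction sequences already supply that check. Run the three primers together, include known genotypes to confirm that both bands amplify, and expect roughly 1:2:1 if survival is equal.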